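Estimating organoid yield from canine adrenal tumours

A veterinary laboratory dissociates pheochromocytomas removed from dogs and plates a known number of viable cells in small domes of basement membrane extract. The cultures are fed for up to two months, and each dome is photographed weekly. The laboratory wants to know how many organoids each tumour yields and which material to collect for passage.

Cells plated in a dome can leave it. In adult human pheochromocytoma cultures, organoids can appear outside the matrix from about day 14, while cells inside form a web that contracts into a dense cluster. A dome photograph can therefore miss the organoids and show a misleading substitute. The evidence is limited and comes from human tissue, so let your own scans establish what dog cells do.

Scan the whole well at 4×, including the dome's depth, at plating and weekly. Record the original dome outline. Before feeding, look for loose organoids, pipette gently from a clear spot, and inspect the spent medium.

Count outside organoids, inside organoid-like structures and dense clusters separately, using one size threshold and excluding plated aggregates. Divide organoids by viable cells plated, omit the clusters, and state location and day.

At harvest, keep the medium and rinse the surrounding floor before dissolving the dome. Label clusters separately, then rescan to check recovery. Compare markers with the original tumour, because counts cannot establish identity.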